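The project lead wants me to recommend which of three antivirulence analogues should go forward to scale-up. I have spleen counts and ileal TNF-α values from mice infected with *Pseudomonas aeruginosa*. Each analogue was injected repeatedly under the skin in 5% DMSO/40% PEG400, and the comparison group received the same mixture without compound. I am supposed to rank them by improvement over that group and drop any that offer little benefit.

My ranking is only meaningful if the controls had enough disease left to treat. Both solvents inhibit *Pseudomonas* at these strengths, and together they can lower spleen counts and inflammation even when injected far from the infection. Strong and weak analogues could then end up near the same floor, and I might discard the best one. Sharing a vehicle does not solve this, because subtraction cannot recover an improvement that had no room to occur.

The animal evidence comes from one frequently dosed burn model, so I cannot apply a correction factor. I will mark the ranking as provisional and drop nothing yet.

First I will try each dry analogue in 10–20% w/v aqueous sulfobutylether-β-cyclodextrin and assay what dissolves. Next I will check that blank vehicle does not slow our strain, and compare it with saline in infected mice on the same schedule. If its effect is small relative to the differences we need to resolve, I will retest the analogues with both controls and base the scale-up decision on those data.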